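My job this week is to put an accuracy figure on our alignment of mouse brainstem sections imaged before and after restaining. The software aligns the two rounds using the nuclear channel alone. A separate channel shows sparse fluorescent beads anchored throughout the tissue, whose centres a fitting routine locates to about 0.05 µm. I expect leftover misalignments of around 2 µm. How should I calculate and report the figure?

I want target registration error, the distance between corresponding points after alignment. Before calling that accuracy, I should think about where the points come from. When a person picks anatomical landmarks, the distance includes their placement error, which takes over once the registration is good enough. An absolute claim would then need a simulated stack with known transforms to tell person from algorithm.

My points are fitted bead centres, good to about 0.05 µm. That is around a fortieth of the distance I expect to measure, and nobody's anatomical judgement enters into it. The software never sees the bead channel, so the beads are also an independent test. The ordinary calculation will do.

First, I will fit the bead centres in both rounds and convert the coordinates to micrometres. I will exclude clumps and saturated spots before looking at any distances.

Second, I will pair each bead with itself across rounds, using the pattern of its neighbours to confirm the match. I will count unmatched beads and look at where they lie, so that I don't quietly drop a badly aligned patch.

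Third, I will apply the transform from the nuclear channel to the second-round coordinates, checking that it runs in the right direction.

Fourth, I will calculate each pair's distance as √(Δx² + Δy²), where Δx and Δy are the differences between the transformed second-round position and the first-round position.

Fifth, I will summarise each section by its mean, its 95th percentile and its bead count. I will also plot the distances over the tissue to catch local failures near folds and edges.

Last, I will write down how the beads were located, how precisely, and that they played no part in the alignment. I will report the bead distances as the registration's accuracy and go ahead without a simulation.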